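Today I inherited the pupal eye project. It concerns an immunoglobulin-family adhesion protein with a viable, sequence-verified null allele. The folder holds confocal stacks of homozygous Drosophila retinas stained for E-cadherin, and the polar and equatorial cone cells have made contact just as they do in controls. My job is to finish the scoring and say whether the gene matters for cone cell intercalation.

Even a perfect null leaves a gap here. If the outcome depends on which junction sticks better, removing the protein everywhere may preserve the ranking. I need mutant cells beside normal ones, so I will make small, marked FLP/FRT clones of this allele.

In each ommatidium I must genotype all four cone cells and both primary pigment cells. The primaries are easy to overlook, but the protein could work where they wrap the quartet. I will keep anterior/posterior, polar/equatorial and primary classes apart, splitting each by one versus two mutant cells. Lumping them could make a strong defect look trivial.

Once wild-type ommatidia have finished, I will record old junction retained, four-way stall, completion or abnormal sorting. Each class gets its own ratio of defective to scored ommatidia, set against wild type in the same retina and against the homozygotes. Any sensitive position can then be checked against staining and clones of the binding partner.

For now, I can only write that intercalation completes when all cells lack the protein, and that a role through differences between neighbors is untested.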